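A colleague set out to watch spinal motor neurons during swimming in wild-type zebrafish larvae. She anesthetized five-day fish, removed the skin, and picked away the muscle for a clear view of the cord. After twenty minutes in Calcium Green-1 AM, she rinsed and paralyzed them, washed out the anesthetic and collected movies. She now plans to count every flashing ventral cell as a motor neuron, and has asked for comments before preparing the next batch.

Motor neurons send axons into muscle, whereas spinal interneurons stay within the central nervous system. This is probably why dye placed on intact muscle labels them selectively. Her dissection may have cut that route while letting dye reach interneurons, some of which are also ventral and active during swims. Her movies therefore cannot establish identity.

Next time she should peel the midbody skin on both sides under 0.02% tricaine and stop there. She should dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4), dilute 1:50 in Ringer's, and apply it for a full hour away from light before washing well. Twenty minutes may leave somata faint. The cells can be imaged through the muscle, and nerves recorded at the clefts between segments.

She can expect over four fifths of local motor neurons to load, with little sensory labeling. That estimate rests on sparse evidence with a substitute dye, and the dissection risks are inferred. Loading Rhod-2 AM the same way in a motor neuron GFP line would let her verify selectivity.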